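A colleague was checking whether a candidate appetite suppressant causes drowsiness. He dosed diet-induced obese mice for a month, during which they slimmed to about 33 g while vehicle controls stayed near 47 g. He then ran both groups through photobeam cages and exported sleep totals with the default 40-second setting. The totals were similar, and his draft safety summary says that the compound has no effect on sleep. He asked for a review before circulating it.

The groups differ by about 14 g, so the scoring error may differ between them too. Beam scoring can miss the hour or two of additional daily sleep that accompanies obesity, and rescoring at 20, 30 or 50 seconds is no remedy. Equal totals could therefore conceal a real difference. The evidence comes from diet-fed male C57BL/6J mice, and the error during drug-induced weight loss is unknown.

Remove the sleep claim. Tabulate each animal's counts as locomotor activity, by phase and two-hour bin, and mark drowsiness as unresolved.

Then record EEG/EMG in treated and vehicle mice, verifying that recording preserves their weight trajectories. Include lean mice given compound or vehicle to help separate sedation from slimming. Model sleep against both current weight and percentage weight change, since it can shift without a corresponding change in movement.

To qualify the beams for later screens, record them alongside EEG. Calculate beam sleep minus EEG sleep per animal and phase. The between-group difference in that bias must be much smaller than any sleep effect that would matter.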